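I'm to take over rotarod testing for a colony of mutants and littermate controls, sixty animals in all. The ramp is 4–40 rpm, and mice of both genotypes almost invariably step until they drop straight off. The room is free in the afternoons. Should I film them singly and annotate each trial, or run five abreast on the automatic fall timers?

A single duration can conceal two activities, and then a group that does more of one gets credit for the other. On a rod, that means walking followed by passive spinning. Where mice spin, fall times can pass off poor holding as poor coordination, while stopping at the first turn can lose the difference. Annotation would separate the phases.

But these animals drop when they stop stepping, in both genotypes. With almost no rotations, walking time and fall time coincide, and hours of video would give me the same number twice.

I'll run five abreast on the timers, with a 300-second limit, and analyse latency by genotype and sex with trials as repeated measures.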